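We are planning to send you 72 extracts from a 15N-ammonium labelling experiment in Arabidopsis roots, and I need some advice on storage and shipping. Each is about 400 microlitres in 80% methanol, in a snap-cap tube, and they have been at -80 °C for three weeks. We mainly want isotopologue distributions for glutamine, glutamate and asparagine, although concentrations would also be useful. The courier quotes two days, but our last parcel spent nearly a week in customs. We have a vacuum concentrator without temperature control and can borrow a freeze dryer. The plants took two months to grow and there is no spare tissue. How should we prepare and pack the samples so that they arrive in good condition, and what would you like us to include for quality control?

Please send them dried, in two shipments, since dry ice may not survive a week in customs and snap caps can leak methanol. Three weeks at -80 °C is fine.

Mix and spin each extract cold, then split it into two measured aliquots, say 180 µL, in screw-cap tubes with O-rings. Dry one set and keep the other at -80 °C, to send only if needed. Your concentrator is suitable if it stays near room temperature, so test it with 80% methanol first and remove samples as soon as they are dry. Heat converts glutamine to pyroglutamate and glutamate, which can distort your results. If it runs warm, use it just to remove the methanol, then add a little water, freeze and freeze-dry.

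Box the tubes in a sealed bag with desiccant. Ship on a Monday with cold packs, or dry ice if the courier will replenish it, and agree the customs paperwork with us beforehand.

Please include a pool made from the leftovers, extraction blanks and unlabelled root extract if you have them, and a known mix of the three amino acids dried alongside the samples. A separate glutamine standard will reveal any breakdown. Email a sample list with tissue weights, extract and aliquot volumes, labelling times and any internal standard, so that we can calculate concentrations.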